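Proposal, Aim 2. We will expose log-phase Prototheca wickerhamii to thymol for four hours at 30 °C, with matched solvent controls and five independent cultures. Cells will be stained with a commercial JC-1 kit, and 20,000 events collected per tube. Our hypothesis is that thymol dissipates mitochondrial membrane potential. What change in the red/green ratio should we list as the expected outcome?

Review. This aim stakes its hypothesis on the sign of a proxy, with nothing of known effect to show which way the proxy moves. When a reporter is taken into a different organism, uptake, export and its behaviour inside the cell may all differ, and the familiar interpretation becomes an assumption. You would naturally predict a fall. Should the ratio climb, you would report hyperpolarization and discard a hypothesis that might be correct.

I would promise neither direction. In this species CCCP, which should collapse the potential, can increase the JC-1 ratio. The evidence for this is limited, and nobody knows why it happens.

Please add several CCCP concentrations, stained together with vehicle and thymol samples, plus treated cells without dye. Divide each background-corrected ratio by its vehicle ratio. If CCCP comes out clearly below 1, you may provisionally expect depolarization to lower the ratio, subject to confirmation by another probe that passes its own uncoupler control. If it comes out near or above 1, describe any thymol-induced increase as possible mitochondrial perturbation, direction undetermined.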